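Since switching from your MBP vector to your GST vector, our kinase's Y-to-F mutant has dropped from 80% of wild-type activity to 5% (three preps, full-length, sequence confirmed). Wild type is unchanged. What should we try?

Try cleaving off and removing both tags first, then assay mutant and wild type side by side. A tag can change a mutant's activity while leaving wild type alone, and repeat preps won't tell you which number to believe. MBP may be stabilising a marginal mutant and hiding a defect, or GST, which dimerises, may be exaggerating one by encouraging aggregation or holding the kinase in an unproductive arrangement.

Prepare wild type, mutant and a kinase-dead control with each tag in parallel, and cleave part of each prep. Use the protease that matches your construct, confirm cleavage on a gel and include mock-treated samples. Measure autophosphorylation and substrate phosphorylation at equal molar concentrations in the linear range, subtracting the dead control. Size exclusion on the uncut fusions will help separate these possibilities:

- If activity stays low and the mutant elutes in the void volume or precipitates, it probably misfolded during expression, which cleavage may not undo. Extra bands near 60 and 70 kDa suggest bound chaperones. Induce with 0.1 mM IPTG at 16 to 18 °C overnight, purify cold with 150 to 300 mM NaCl, 10% glycerol and 1 mM DTT, and assay the nonaggregated peak fresh.
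- If cleavage restores activity, GST itself is interfering. Cleave on the resin overnight at 4 °C and collect the free kinase for your assays.
- If the mutant alone loses activity when MBP comes off, MBP was probably masking a defect.
- If the mutant is well behaved but still inactive, it may be underphosphorylated, particularly if the tyrosine is in or near the activation loop. Compare the preps by Phos-tag gel or intact mass, then try 1 mM ATP and 10 mM MgCl2 for 30 to 60 minutes, adding the upstream kinase if one is needed. Desalt before assaying.

Check that your elution buffer is still at pH 8 after adding glutathione, because it can acidify a weak buffer enough to damage a fragile mutant. Exchange all the proteins into the same buffer before comparing them.

If you just need working protein soon, return to MBP for both, adding a His tag if you need another way to capture them. While the formats disagree, report the effect as construct dependent, without calling the tyrosine required or dispensable. A thermal shift assay on the tag-free proteins will test whether the real difference is stability. To establish function in vivo, test rescue of a null at native expression levels alongside wild type.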